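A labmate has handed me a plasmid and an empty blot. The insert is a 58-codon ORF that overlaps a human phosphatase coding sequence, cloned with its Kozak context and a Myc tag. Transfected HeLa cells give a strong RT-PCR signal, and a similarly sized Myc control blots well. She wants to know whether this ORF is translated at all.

Abundant RNA without protein can arise when ribosomes scan past a start stripped of its native upstream sequence. That sequence can help more than its extra AUGs hurt. The precedent is thin, but I should test it before answering.

I will compare her plasmid with two carrying the entire native leader, one intact and one with upstream AUGs mutated, keeping the 3′ ends identical. I will measure protein and RNA after DNA transfection, because mRNA delivery can weaken the advantage and lysate can invert it. Any rescued band must vanish when I mutate its start.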